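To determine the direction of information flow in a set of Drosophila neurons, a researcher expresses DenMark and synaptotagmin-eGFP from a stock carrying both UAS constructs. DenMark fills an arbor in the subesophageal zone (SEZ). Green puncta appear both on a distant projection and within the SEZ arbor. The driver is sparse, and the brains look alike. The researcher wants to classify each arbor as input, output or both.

**1. Do these images establish that the SEZ arbor is mixed?**

They do not. The reporter can produce aberrant green staining in the SEZ, apparently independently of Gal4. A sparse driver cannot prevent that, and an artifact carried by every fly will repeat as faithfully as real terminals.

**2. What would settle the matter?**

Cross the same stock to flies without Gal4, then stain and image the progeny alongside the experimental brains with identical settings. Omitting the primary antibody is no substitute, because it does not test for unwanted GFP expression. Count only puncta that follow membrane-labeled branches in single sections and clearly exceed the control range at that location. The artifact rests on qualitative evidence from one laboratory, and blank controls would clear this stock.

**3. What can be written in the meantime?**

Write that the labeling suggests input in the SEZ and output at the distant projection. Mention the SEZ puncta, explaining that they were not interpreted because the reporter can label this region aberrantly. Local output remains possible but unproven.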